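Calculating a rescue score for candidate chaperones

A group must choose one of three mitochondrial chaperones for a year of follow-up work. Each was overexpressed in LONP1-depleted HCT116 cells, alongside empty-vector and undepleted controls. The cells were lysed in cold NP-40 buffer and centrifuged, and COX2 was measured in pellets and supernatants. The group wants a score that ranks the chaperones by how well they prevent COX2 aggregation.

Each pellet band arises from resistant aggregates, R, plus dispersible material, D, that gentle detergent failed to extract. With total COX2 equal to T, the insoluble share is (R + D)/T. For membrane proteins D can dominate, so a chaperone that merely eases extraction could rank first.

Separating the terms takes a second measurement. Divide fresh lysates, matched at 2 mg/mL, and sonicate one part in its detergent before centrifugation, beginning with eight 5-second pulses on ice. Spin both parts at 20,000 × g for 15 minutes at 4°C. Then f = pellet/(pellet + supernatant) approximates R/T in the sonicated part, and the gap between parts estimates D/T. Using sonicated values gives

rescue = (f_vector − f_chaperone)/(f_vector − f_undepleted).

If the denominator is indistinguishable from zero, there is no detectable resistant aggregation to rescue, and no ranking is justified. Keep the unsonicated values, since D may include weak aggregates.

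The evidence is too narrow to supply a correction factor, so measure every condition. Verify that TID1 still pellets from depleted, empty-vector cells while SOD2 and VDAC are extracted.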